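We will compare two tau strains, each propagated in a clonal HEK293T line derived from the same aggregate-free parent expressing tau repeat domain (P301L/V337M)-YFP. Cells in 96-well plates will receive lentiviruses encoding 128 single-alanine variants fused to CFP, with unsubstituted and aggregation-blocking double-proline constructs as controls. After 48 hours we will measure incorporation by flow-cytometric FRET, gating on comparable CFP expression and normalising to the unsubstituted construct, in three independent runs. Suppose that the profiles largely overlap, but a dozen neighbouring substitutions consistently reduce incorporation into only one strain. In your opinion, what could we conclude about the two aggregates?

Let's start with what the cytometer sees. We get FRET when a CFP-tagged variant sits within several nanometres of YFP-tagged tau, which happens mostly when it joins the existing aggregates. The double-proline construct shows us the background without incorporation. If an alanine removes a contact that the template needs, less variant joins and the signal falls.

What else could lower it? A variant might be poorly expressed or unstable, but we gate on CFP, and the same variant incorporates well in the other line. An alanine might alter fluorophore spacing, but with tags on flexible ends, a large effect without a change in packing is unlikely.

We should also consider that each strain lives in its own clone, and clones can differ in aggregate load, chaperones and growth. These differences would mostly scale the whole profile, which normalisation largely removes. If one line were near saturation, it could hide modest defects, but we would expect that across many positions. To mimic our result, a clone would have to discriminate against a dozen neighbouring substitutions while treating the rest alike. That is a lot to ask of cells from the same parent.

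Now suppose the two aggregates had the same structure. We would be offering identical variants to identical templates, and we should see matching profiles, perhaps with different amplitudes. We would not expect a reproducible, localised difference.

So we can conclude that the aggregates very likely differ in conformation. They depend on largely the same residues, but that stretch matters for templated growth in only one, probably because it is packed into the core or a protofilament interface there and is looser or differently arranged in the other. The scan locates the difference without giving us the atomic folds, and shared sensitive residues need not be folded identically.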